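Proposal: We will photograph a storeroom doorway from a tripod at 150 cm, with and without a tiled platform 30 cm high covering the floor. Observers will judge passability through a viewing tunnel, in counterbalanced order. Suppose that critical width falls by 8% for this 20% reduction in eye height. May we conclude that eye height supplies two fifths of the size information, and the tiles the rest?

Review: Readers will ask about order effects, which the counterbalancing handles. My concern is that a response is being divided by an intended dose, with no record of the dose received. Wherever less arrives than was intended, sensitivity is underestimated, and the shortfall invites an explanation that it may not need.

Your 20% is the intended dose. Perceived eye level need not coincide with the vanishing point, and it can travel upward with a depicted floor, though why is unknown. If experienced height fell only 8%, your result would mean full scaling, and the tiles would be credited for nothing they had done. They may contribute, but this design cannot tell.

Afterwards, show both photographs again in the same posture, at one door width. Collect eight eye-level settings of a movable line per observer and photograph, half from each screen edge. Calculate subjective height as hD/d, with h the mean line's screen height above that photograph's doorway base, D the depicted doorway distance and d the screen distance. Report width relative to both heights. Then divide the proportional change in width by the proportional change in each height, taking one as full scaling.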